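At a glance, I'd have taken faint HIV-1 capsid staining in a nucleus to mean that the viral shell had come apart. My reading says otherwise: a host protein, CPSF6, surrounds it and keeps antibodies off. In HeLa-derived cells, dislodging that protein with a drug brings the signal back.

Then there are protein assemblies that hold together on a Western blot. An attached phosphate can go unseen until the subunits are parted, presumably because it is tucked inside. Twice, then, an apparent loss is really concealment. Now for my own job.

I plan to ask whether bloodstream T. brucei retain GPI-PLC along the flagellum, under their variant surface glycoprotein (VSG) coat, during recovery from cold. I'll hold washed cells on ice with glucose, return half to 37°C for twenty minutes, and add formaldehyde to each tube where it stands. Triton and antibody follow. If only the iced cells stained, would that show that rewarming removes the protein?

My groups would be cross-linked in different states, and whichever ends up less penetrable will seem to contain less. VSG could be my CPSF6, and GPI-PLC my hidden phosphate. I'd report removal where there might be none.

In fact, fixation at 37°C is enough to wipe out GPI-PLC staining, probably by tying mobile VSG together overhead. Unlike those other covers, this one seems to be made by the preparation, and Triton won't open it, so I must avoid making it.

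After the incubation, both tubes get five volumes of ice-cold glucose buffer and a wash at 4°C. Only then will I fix, in 3% formaldehyde for 10 minutes at 0°C, and compare their staining.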